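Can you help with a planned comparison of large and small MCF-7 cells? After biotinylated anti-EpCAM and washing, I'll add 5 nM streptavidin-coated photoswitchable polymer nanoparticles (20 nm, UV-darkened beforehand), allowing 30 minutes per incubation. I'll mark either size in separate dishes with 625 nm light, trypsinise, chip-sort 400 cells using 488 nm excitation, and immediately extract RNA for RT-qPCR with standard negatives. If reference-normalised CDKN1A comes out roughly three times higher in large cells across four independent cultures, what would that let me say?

My first thought is whether labelling, illumination and sorting could damage the RNA or induce CDKN1A, which is a stress-responsive gene. The UV would be the obvious culprit, but it is applied to the particles before they meet the cells. The cells get a surface label, mild red light and a brief pass through the 488 nm beam, followed by immediate extraction. Both sizes get the same treatment, and general RNA loss largely cancels on normalisation. I would need a threefold effect specific to both one transcript and one cell size, which seems unlikely from these steps.

Next I wonder whether the sort treats both sizes equally. Large cells carry more particles and more autofluorescence, so an unmarked large cell might occasionally pass a gate set for marked small ones. But that would put large cells into the small fraction and shrink the difference. It would not readily create one, and a labelled, unmarked dish would show where to put the gate.

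Then I ask whether the reference really cancels. Large cells contain more RNA, but most transcripts, including the usual references, rise roughly in step with size, so normalisation removes that. To explain the whole result, the reference would have to fall to a third of its share of RNA in large cells. A modest shift is possible, and a second reference would check it, but threefold is unlikely for an ordinary housekeeping gene that is not tied to proliferation.

I would therefore say that large MCF-7 cells in these cultures have about three times as much CDKN1A mRNA, relative to the reference, as small cells. The difference per cell is probably greater. That fits with the large fraction containing more arrested or senescent-like cells, but establishing that would need p21 protein, EdU incorporation and senescence markers, and the association does not tell me whether enlargement or CDKN1A expression came first.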